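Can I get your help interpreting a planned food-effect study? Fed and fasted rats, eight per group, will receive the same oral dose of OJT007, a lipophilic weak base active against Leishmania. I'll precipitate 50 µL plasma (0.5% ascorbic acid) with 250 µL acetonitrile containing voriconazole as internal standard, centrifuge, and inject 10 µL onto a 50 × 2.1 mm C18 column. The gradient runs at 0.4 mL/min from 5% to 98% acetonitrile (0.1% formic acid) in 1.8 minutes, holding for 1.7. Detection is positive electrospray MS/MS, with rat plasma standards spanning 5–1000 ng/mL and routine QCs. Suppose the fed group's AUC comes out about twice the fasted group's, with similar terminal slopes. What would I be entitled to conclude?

Let's ask whether feeding could double the signal without doubling the concentration. Acetonitrile leaves phospholipids in the extract, a meal changes plasma lipids, and voriconazole may not elute with OJT007, so differential ionisation is possible. But we would need a twofold shift in the analyte-to-standard ratio across most of the AUC. We inject under 2 µL of plasma equivalent, with a gradient and a strong wash, and extra lipid usually suppresses signal, which would shrink this effect. A bias of roughly 10–20% is plausible, but a doubling is unlikely. Spiking fed and fasted blank plasma would confirm that cheaply.

Next, could we be seeing slower elimination? Oral AUC reflects bioavailability divided by clearance. Halving clearance should flatten the terminal slope unless distribution volume also halved or absorption governs that slope, so similar slopes count against it.

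We can therefore conclude that food roughly doubles systemic exposure for this dose and formulation in rats, most likely through greater oral bioavailability. Better solubilisation by bile and dietary fat suits a lipophilic base, although these data cannot separate increased absorption from reduced first-pass loss, or establish the size of the effect in people.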